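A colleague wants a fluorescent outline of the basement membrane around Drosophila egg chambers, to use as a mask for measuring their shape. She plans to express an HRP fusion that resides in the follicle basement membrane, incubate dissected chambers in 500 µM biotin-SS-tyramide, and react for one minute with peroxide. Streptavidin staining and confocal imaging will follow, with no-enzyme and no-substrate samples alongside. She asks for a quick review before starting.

The plan suits its purpose. These conditions cause trouble in follicle cells when HRP is attached to an apical or lateral protein. The label then appears mainly in the basement membrane, micrometres from the bait, and the substrate or reaction time has to be reduced to bring it back.

Her fusion is in the basement membrane itself. With such a bait, the standard reaction marks its own compartment, and an outline of that compartment is all she needs. The staining would not demonstrate that labelled proteins lie within nanometres of the fusion, but a shape measurement makes no such claim. There is therefore no reason to add a dilution series or a shortened pulse.

Her two controls are the right ones for detecting background, and ordinary care with detector saturation will keep the edges of the mask from looking thicker than they should. She should go ahead with 500 µM for one minute and draw her masks from the streptavidin channel.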